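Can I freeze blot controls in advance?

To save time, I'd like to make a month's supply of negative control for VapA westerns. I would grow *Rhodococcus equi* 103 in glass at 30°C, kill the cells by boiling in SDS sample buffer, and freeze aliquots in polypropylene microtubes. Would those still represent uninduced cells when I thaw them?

Yes. Polypropylene is a concern while *R. equi* is growing in it, since some tubes prompt living cells to make VapA even at 30°C. Your cells will do their growing in glass, where the protein stays undetectable at that temperature, and will be dead before they enter the storage tubes. A boiled lysate cannot start expressing a gene, regardless of how plastic triggers the response.

Make single-use portions to avoid repeated thawing, and warm and mix each before loading to redissolve the SDS. Go ahead and freeze them in your usual microtubes.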